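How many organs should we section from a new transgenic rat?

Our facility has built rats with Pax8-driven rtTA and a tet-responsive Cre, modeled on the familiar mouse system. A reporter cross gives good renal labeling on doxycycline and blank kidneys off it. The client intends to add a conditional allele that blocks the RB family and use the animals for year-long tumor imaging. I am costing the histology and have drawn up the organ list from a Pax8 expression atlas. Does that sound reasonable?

An atlas supplies only part of the list. Add organs where similar drivers misfire and where the client's allele could cause illness. Both considerations point to the thymus. In Pax8rtTA;TetOCre mice, its epithelium recombines in the absence of doxycycline while the oviduct shows nothing, and blocking the RB family turns that into deadly thymic enlargement. The mouse evidence is slim, and your rats have their own transgene insertions, so they need a direct test.

Budget for around six induced and six never-induced reporter rats of similar age, with matching organs from each. Whatever you trim, keep the never-induced thymi, since they reveal whether recombination there needs the drug at all. Request a keratin co-stain and express double-positive cells as a proportion of keratin-positive cells. Otherwise, the far more numerous thymocytes will obscure the result.

If there is label, even in a normal-sized thymus, the client should pilot the disease genotype under both conditions for the intended year, recording breathing, thymus weight and histology against Cre-negative littermates. Enlargement would require a shorter experiment or a new driver.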